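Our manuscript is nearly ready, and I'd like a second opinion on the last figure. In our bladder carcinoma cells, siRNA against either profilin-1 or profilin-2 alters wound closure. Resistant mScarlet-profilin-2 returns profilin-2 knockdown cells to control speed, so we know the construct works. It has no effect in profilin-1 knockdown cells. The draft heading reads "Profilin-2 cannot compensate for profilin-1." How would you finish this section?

Hold that heading until you have tried profilin-2 without mScarlet. You know that the construct works for profilin-2's own job. Standing in for profilin-1 may require more activity, or a binding contact that the tag obstructs, so the native protein could give the opposite answer.

1. Build siRNA-resistant, untagged versions of both profilins in a vector that produces mScarlet as a separate protein.
2. Repeat the wound assay in both knockdowns with each new construct, your fusion and marker alone.
3. Blot with isoform-specific antibodies, since unequal expression can look like a tag effect.
4. Measure each rescue against both the marker-only knockdown and control siRNA cells.

Should untagged profilin-2 correct the profilin-1 knockdown, change the heading to say that it can compensate at that level. Should it fail while being well expressed and correcting its own knockdown, with profilin-1 add-back succeeding, your heading stands for wound closure. Assess the reverse direction on its own.

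If you must submit first, say that the fusion did not compensate and that native profilin-2 remains untested.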